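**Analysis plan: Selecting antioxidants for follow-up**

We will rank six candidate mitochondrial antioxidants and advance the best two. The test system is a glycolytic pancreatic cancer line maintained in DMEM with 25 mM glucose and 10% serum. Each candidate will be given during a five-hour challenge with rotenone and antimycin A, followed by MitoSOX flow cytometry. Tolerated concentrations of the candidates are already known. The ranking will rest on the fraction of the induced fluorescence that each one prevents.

MitoSOX fluorescence accumulates when superoxide reaches the dye before the cell removes it. In glycolytic cells supplied with glucose, hours of respiratory inhibition may add almost no signal, possibly because glucose sustains ATP and NADPH. Higher doses are unlikely to help, and glucose withdrawal alone may also do little. We will therefore give the inhibitors in glucose-free medium, where the rise can be large. Otherwise, our ranking could depend on dividing by a difference close to zero.

1. **Verify the challenge.** Support for this approach is limited and laboratories disagree. A pilot will cross vehicle or inhibitors with the presence or absence of glucose to establish whether our line needs withdrawal.
2. **Prepare the medium.** Glucose-free DMEM will retain normal glutamine and cystine. Serum will be dialyzed, since 10% ordinary serum contributes about 0.5 mM glucose.
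3. **Treat.** Normally grown cultures will receive two warm PBS rinses, then 0.5 µM rotenone with antimycin A. The pilot will cover 1, 10 and 100 µM antimycin and 4–6 hours. We will adopt the lowest dose and shortest exposure giving clear separation.
4. **Stain.** Cells will receive 5 µM MitoSOX for 30 minutes in glucose-free buffer, followed by washing and prompt acquisition. We will reduce the dye if staining is not mitochondrial.
5. **Gate.** A compatible viability dye will exclude dead cells. Exposure will be shortened if survival is poor, as it can be in starved cells with high SLC7A11.
6. **Confirm specificity.** SOD2 overexpression should suppress the induced signal. Death will not count as evidence of superoxide.
7. **Rank.** Using live-cell medians from the same medium, we will calculate percent suppression as 100 × (I − C)/(I − V), where I is inhibitors alone, C is inhibitors plus candidate, and V is vehicle. Scores will be averaged across independent runs. A run in which I does not clearly exceed V will be reported as uninformative.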